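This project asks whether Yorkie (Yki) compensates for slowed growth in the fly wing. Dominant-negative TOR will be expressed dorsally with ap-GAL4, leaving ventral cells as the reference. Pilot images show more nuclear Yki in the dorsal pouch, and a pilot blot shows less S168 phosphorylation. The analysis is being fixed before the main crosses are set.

**Primary outcome.** We will compare dorsal-to-ventral pouch ratios of fj-lacZ, ex-lacZ and a minimal Yki-responsive diap1 enhancer reporter against driver-only discs. Yki knockdown must lower each reporter. Crosses will include 29°C, since ex-lacZ can miss TOR inhibition at 25°C.

**Supporting outcomes.** Localization and phosphorylation will not establish activation, because under low TOR, nuclear, underphosphorylated Yki can bind its targets less and drive less transcription. Evidence for this is limited and confined to the pouch, so we will score the hinge separately. DIAP1 protein and the bantam sensor will not replace reporters in any reciprocal Rheb cross, since high TOR lowers DIAP1 and bantam without detectable Yki loss.

**Conflicting readouts.** We will perform Yki chromatin immunoprecipitation on 150–200 discs per genotype, inducing inhibition throughout grown discs 8–10 hours before dissection. Controls will be IgG, an unrelated locus and Yki knockdown. Normal diap1 enrichment is only two- to threefold, so background matters.

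**Decision.** Compensation requires rising reporters. Falling reporters will mean reduced activity, ideally supported by lower occupancy and unchanged unrelated genes.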